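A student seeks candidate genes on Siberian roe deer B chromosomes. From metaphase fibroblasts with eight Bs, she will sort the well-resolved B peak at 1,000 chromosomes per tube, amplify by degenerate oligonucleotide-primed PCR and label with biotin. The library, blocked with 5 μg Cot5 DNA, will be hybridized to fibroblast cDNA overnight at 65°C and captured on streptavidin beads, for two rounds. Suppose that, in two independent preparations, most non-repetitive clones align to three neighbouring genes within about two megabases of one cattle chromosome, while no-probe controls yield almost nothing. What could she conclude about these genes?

The selection recovers cDNAs that hybridize to DNA in the sorted library. The nearly empty no-probe controls show that recovery depends on that library, and blocking reduces capture through repeats.

Could ordinary chromosomes or debris in the sort have supplied the sequences? Some contamination is possible, but a well-resolved peak should consist mostly of Bs. A contaminating chromosome would contribute genes spread over tens of megabases or more, while random fragments would give scattered hits that differed between preparations. Neither would plausibly make the same three neighbouring genes dominate twice. A segment duplicated onto the Bs would produce just that pattern.

She can conclude that the three genes are strong candidates for being present, wholly or partly, on the B chromosomes, probably within one duplicated segment corresponding to that roughly two-megabase cattle region. They are expressed in fibroblasts, although the captured transcripts could come from either the ordinary or the B copies. These are the genes to take forward for mapping by fluorescence in situ hybridization.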